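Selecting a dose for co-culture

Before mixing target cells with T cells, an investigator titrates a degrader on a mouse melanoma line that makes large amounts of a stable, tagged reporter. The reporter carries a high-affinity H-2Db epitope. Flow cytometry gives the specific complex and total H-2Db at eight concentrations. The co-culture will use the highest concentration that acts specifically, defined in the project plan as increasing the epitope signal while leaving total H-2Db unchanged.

That definition could exclude the most effective doses. Class I molecules need peptides to reach the surface and stay there, so a burst from one abundant protein can add complexes and lift total H-2Db.

At each concentration, also stain H-2Kb, which does not present this epitope, and treat reporter-free cells. Accept doses that increase the background-subtracted epitope signal while H-2Kb and the reporter-free cells stay unchanged. Do not divide by total H-2Db, which would hide part of the response. Evidence for rising totals is limited to one line, so measure yours.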